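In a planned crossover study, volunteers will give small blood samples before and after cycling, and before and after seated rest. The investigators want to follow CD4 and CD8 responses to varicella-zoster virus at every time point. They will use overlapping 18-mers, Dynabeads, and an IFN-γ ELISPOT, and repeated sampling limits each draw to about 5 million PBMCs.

1. How can each draw go twice as far as with two depletions?

Select CD8 cells once and assay both fractions. Left on beads without added presenting cells, they respond much like CD4-depleted PBMCs.

2. Would selecting CD4 cells work equally well?

Probably not. They may yield only a third of their spots, so leave them unbound.

3. How much of each peptide should the fractions receive?

CD8 wells need 3.3 µg/ml. CD4 wells get 0.33 µg/ml, since the higher dose may reduce their counts about threefold. Both CD4 penalties are uncertain, so check them in responsive volunteers beforehand.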